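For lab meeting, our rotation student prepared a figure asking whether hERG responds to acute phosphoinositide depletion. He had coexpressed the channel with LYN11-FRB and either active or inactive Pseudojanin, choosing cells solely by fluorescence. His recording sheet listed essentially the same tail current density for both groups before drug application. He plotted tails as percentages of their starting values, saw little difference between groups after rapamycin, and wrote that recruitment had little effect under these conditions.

The caption is a fair reading. A flat response deserves a second look when the susceptible current might have disappeared beforehand. Pseudojanin does not need rapamycin to be active, and with its anchor it can suppress most of a current as sensitive as KCNQ1/KCNE1 while the cells are still in the incubator. Scaling what remains to 100% conceals the loss. Experience with this differs between labs, which is why each preparation should be judged by its own uninduced densities.

His sheet settles the matter. Cells with active enzyme started with as much current per picofarad as those with inactive enzyme, and current size played no part in selection. The full current was available to respond.

He can keep the figure, calculate each cell's final tail divided by its initial tail, and report the difference from the time-matched inactive group with a confidence interval. As with any negative result, he should confirm that recruitment worked. His wording rightly stops short of claiming that hERG never needs PIP2.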